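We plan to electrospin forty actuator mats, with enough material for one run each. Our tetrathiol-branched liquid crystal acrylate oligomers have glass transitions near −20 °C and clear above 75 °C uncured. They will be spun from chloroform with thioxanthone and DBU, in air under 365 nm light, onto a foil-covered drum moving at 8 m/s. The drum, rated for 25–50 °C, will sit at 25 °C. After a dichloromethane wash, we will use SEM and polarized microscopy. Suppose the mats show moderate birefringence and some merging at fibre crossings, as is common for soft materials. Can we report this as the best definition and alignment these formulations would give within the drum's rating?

We would be claiming that 25 °C is the best drum temperature, so let's see whether that follows. With glass transitions near −20 °C, our oligomers land about 45 degrees above the point where they could vitrify, and retained chloroform softens them further. Until they gel, they can flow together at crossings and lose the alignment gained from the jet and drum. Definition therefore depends on how much flow occurs before crosslinking stops it.

The coldest setting has real attractions, since it gives the highest viscosity and equilibrium nematic order at a given composition. But we also have to ask what sets the time to gelation. Flight is brief, so much of the cure probably happens on the foil. Light absorption by thioxanthone barely depends on temperature, whereas diffusion of reactive ends, acrylate propagation and any DBU-catalysed addition of remaining thiol generally speed up with warming. Faster cure could matter particularly in air, where oxygen readily penetrates thin fibres. Warming also drives off chloroform, which both plasticizes the material and depresses its clearing point.

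Could we rule out warming because it would erase the liquid crystal order? Even 50 °C is at least 25 degrees below the dry clearing points, so we cannot. A warmer drum speeds both the flow and the processes that arrest it, and the transition temperatures do not tell us which wins. Nor does merging being common show that it is unavoidable here. Our images will come after a dichloromethane wash, which can swell and fuse undercured fibres, so incomplete cure could look just like intrinsic softness.

We should not report these as the best attainable mats, because all forty could share an avoidable curing limitation. Before committing the rest, we should divide the runs of a few representative formulations into short collections at 25, about 38 and 50 °C, with fresh foil and equal light exposure, then let their washed morphology and birefringence at comparable thickness set the drum temperature.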